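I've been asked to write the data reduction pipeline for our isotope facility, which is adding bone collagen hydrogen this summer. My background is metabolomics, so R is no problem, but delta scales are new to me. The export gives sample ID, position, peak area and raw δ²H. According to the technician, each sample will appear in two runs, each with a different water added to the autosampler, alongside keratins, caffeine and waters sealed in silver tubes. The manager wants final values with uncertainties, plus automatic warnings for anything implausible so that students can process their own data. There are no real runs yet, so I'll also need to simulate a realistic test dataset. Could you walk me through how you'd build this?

I'd build a small R package that normalises each run, then combines the pairs to remove the contribution of hydrogen that exchanges with water. Delta is a relative isotope ratio, δ = 1000(R/R_VSMOW − 1), so negative values are normal and you should avoid log transforms and percentage CVs.

First get sample masses, both equilibration water values, the equilibration temperature and time, and the standards' assigned values from the technician. Keep these versioned, as some keratin values have been revised.

- Within each run, estimate drift, peak size effects and carryover from repeated standards, correcting only where needed.
- Normalise to the VSMOW-SLAP scale with a linear fit to the sealed waters. Caffeine does not appreciably exchange, so it should agree between runs.
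- Calculate the exchangeable fraction as f = (δA − δB)/(waterA − waterB), then the final value as (δA − f × waterA)/(1 − f). This assumes no fractionation between water and exchangeable hydrogen, so confirm the lab's convention and make it configurable.
- Process keratins as unknowns to check the whole procedure, giving them their own f.
- Propagate uncertainty with about 5,000 Monte Carlo draws covering repeatability, calibration and water values, sharing calibration errors within runs.

For collagen equilibrated in an evacuated autosampler at 60°C for two hours, expect f of roughly 0.05 to 0.10. The familiar 0.20 comes mostly from offline methods, where re-adsorbed moisture may inflate it, so limits built around it could flag good samples. Labs differ, so check this against your first real runs.

Start with warnings for missing pairs, areas outside the standards' range, unusual area per milligram, controls more than 6‰ from target, and collagen f below about 0.03 (check vapour delivery) or above 0.12 (check for moisture or contamination). Negative f should block reporting, since it usually means swapped waters. Revise these limits after about 20 runs.

For simulation, run the model backwards. Use collagen from −120 to +100‰, f around 0.06, equilibration waters at −250 and +800‰, and sealed waters at −428 and 0‰, plus an enriched one to bracket high samples. Pairs should then differ by about 63‰. Add 2‰ noise, 3% scale compression, 5‰ drift and 1 to 2% carryover. Check that 95% intervals cover the truth about 95% of the time, then plant swapped labels, leaking tubes and double drops as unit tests.

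Give students a Quarto report with values, uncertainties and a suggested action beside each warning.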